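To learn which sugars an enzyme accepts, biochemists make a mixture of isomers with an interconverting enzyme, filter that out, and watch which isomers the test enzyme consumes. Several can vanish when only one is accepted, probably because traces of the first enzyme pass the filter and keep replenishing it. A catalyst thought to be gone needs little remaining activity to get its work credited to something else.

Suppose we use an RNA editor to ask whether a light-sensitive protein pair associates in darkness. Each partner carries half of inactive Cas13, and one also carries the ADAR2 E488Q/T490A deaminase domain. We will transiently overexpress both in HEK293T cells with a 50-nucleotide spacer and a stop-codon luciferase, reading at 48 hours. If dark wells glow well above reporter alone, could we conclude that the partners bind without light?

The inference assumes that one step has abolished an activity, yet any surviving catalyst keeps accumulating product. Separating the halves corresponds to filtering, and dark binding would get the undeserved credit. Here, though, nothing has been removed: the deaminase is intact and has lost only its delivery to the target. Dark association would be overestimated.

Overexpressed hyperactive ADAR2 repairs stop-codon reporters without any guide. When the halves stay apart, it supplies most of the dark signal, and the targeting guide adds little. At matched deaminase expression, measure reporter alone, then add the deaminase half, the guide and the second half cumulatively. Only the last increment estimates dark reassembly, and only roughly. If the first dominates, compare wild-type and hyperactive domains before shortening the spacer, since E488Q/T490A raises both lit and dark editing.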